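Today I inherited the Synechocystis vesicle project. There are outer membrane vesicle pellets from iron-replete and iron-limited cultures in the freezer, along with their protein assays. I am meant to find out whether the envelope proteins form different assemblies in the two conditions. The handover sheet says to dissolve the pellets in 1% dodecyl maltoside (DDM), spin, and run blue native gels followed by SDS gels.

I need sharp native bands in both conditions, or I could mistake poor separation for a missing assembly. That spin only removes insoluble matter. Dissolved membrane lipid will go straight into the wells, and it is the suspected reason that vesicle extracts smear. A desalting column would probably carry it along too.

So I will try washing 100 µl of each extract with 900 µl of ice-cold native buffer containing 0.5% DDM, then spinning it down to 100 µl in a regenerated cellulose concentrator. I need the 100 kDa units. Our 30 kDa ones would collect DDM micelles, which are around 70 kDa. Afterwards I will recheck protein and, just before the run, add 1 µl of 5% G-250 per 40 µl.

Cyanobacteria are far from the Bacteroidetes, where the limited evidence comes from. My first gel will therefore carry equal protein with no wash, one wash and an extra wash in 0.1% DDM. I will use the least handling that gives tidy columns of spots, after checking for filtrate losses and breakdown into subcomplexes.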